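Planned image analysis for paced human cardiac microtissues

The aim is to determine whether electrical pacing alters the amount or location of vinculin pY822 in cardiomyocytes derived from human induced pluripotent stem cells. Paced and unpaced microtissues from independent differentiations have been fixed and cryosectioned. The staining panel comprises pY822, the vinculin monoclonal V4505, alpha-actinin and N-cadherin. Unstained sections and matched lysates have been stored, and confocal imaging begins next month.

Regions of interest will be drawn without reference to V4505. In fixed developing mouse heart, this antibody labels adhesions yet fails to reveal the predominant pY822 pool, which forms cytoplasmic puncta. A hidden epitope is suspected but unproven. If our tissues behave likewise, a vinculin mask would omit most phospho-signal and could make movement toward junctions look like increased phosphorylation. We will test the human pattern directly.

We will image complete cells in single planes, identifying myocytes by alpha-actinin and junctions by N-cadherin. The primary outcome will be mean pY822 across the myocyte area after background subtraction, with thresholds fixed from negative controls. Location will be scored as mean junctional intensity divided by mean cytoplasmic intensity.

Validation will rest on signal loss in a Y822F line, if obtainable. Otherwise we will use phosphatase-treated sections and a second phospho-antibody, acknowledging that these are less decisive. Poor overlap with V4505 will not disqualify a section. Phospho-to-total ratios will be calculated only from denaturing blots of the lysates, as a check on any pacing effect.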